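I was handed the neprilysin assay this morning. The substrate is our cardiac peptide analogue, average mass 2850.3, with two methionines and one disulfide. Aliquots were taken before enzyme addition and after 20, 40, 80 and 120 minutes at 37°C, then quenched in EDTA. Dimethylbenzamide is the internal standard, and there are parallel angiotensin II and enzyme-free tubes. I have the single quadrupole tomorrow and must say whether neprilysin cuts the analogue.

I should record the oxidized full-length ions and add their areas to the parent's. Those methionines could leave close to half the peptide oxidized by the last aliquot, and the parent channel alone would give me a half-life even if nothing were cut.

I'll scan the first and last samples before choosing channels. If 4+ dominates, I need 713.6, 717.6 and 721.6 for zero, one and two oxygens, plus any higher forms I find. The sulfoxides will probably elute earlier and need their own integration windows. A cut within the disulfide loop adds 18 Da and could pass for oxidation, so I'll reduce any doubtful sample and see whether the chain splits.

For each aliquot, I'll divide the summed area by dimethylbenzamide's and express that as a percentage of the starting ratio, listing the oxidized share separately.

Could I just subtract the enzyme-free loss? No, because the neprilysin preparation might affect oxidation. That is poorly established, but measuring every tube covers it.

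I'll call the analogue resistant if the sum holds, fragments are absent and angiotensin II is cleaved. A falling sum with growing fragments gets a decay fit.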